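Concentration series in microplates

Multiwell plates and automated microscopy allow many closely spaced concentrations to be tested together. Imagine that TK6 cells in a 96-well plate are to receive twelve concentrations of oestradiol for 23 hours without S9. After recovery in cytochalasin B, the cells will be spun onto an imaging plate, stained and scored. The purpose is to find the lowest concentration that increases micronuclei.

However finely the concentrations are spaced, this plate will suggest that oestradiol is inactive within the acceptable toxicity range. A 4-hour plate would do likewise. With 48 hours of treatment, TK6 cells respond at 40 µM and upwards.

Prepare a second plate with vehicle wells and a similar series that takes in 40–60 µM. Treat for 48 hours, wash, and incubate for 23 hours with 4.5 µg/ml cytochalasin B. Reserve unblocked wells for counting, and exclude concentrations whose relative population doubling falls below roughly half.

Why does the response take so long? There are two candidate explanations, and neither is proven. The cells certainly react within the first day, when 60 µM drives p21 mRNA up more than tenfold and makes them gather in G1. Perhaps they then need more time to reach mitosis while oestradiol is still there. Alternatively, first-day damage may merely need a later harvest to become visible.

The longer schedule accommodates both, so read the lowest effective concentration from the 48-hour plate and state the exposure time beside it.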